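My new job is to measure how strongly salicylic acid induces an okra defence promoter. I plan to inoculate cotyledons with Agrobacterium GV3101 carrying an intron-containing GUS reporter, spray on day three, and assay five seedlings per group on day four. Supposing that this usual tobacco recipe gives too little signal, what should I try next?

I could push delivery harder, but that means disturbing cells more just before asking how they behave undisturbed. A reaction to preparation can use up the difference one hopes to see. Astrocytes show this when rinsed into serum-free saline: probably because lipoproteins are removed, the calcium peaks of one genotype rise until they match those of another.

My rinse would be the inoculation, and my elevated group the unsprayed control. I could get a handsome signal and wrongly call the promoter barely inducible.

For okra, that is only a suspicion, drawn from its relative, upland cotton. In cotton cotyledons, LBA4404 is the starting strain when signal is limiting, with around ten times the activity of GV3101 and four times that of EHA105. Both LBA4404 and Silwet L-77 also heighten wound-responsive transcription, so EHA105 with 0.01% Tween 20 is the compromise for stress questions.

That ranking is unexplained and can reverse in other species. I'll therefore compare all three strains at an OD600 of 0.8–1.0 with 0.01% Tween 20, measuring GUS against promoterless controls and an okra wound-responsive transcript against untreated seedlings. Then I'll take the least disturbing strain that clearly exceeds background.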